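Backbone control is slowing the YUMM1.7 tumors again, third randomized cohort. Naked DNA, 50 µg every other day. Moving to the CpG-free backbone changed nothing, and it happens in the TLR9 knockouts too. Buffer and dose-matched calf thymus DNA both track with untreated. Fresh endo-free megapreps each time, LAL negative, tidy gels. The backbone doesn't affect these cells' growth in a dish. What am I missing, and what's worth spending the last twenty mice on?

My best bet is something copurifying from E. coli, even with endo-free kits. LAL misses lipoproteins and peptidoglycan, gels won't show them, and such contaminants would survive a backbone swap and TLR9 loss while being absent from calf thymus DNA. The culprit is uncertain, but Triton X-114 extraction can remove the activity.

Next is cGAS-STING sensing of the plasmid itself. The calf thymus result counts against this, but supercoiled circles may survive and enter cells better than linear fragments. Either mechanism could need host cells and so show nothing in your dish.

Extract half of one prep, using endotoxin-free reagents:

1. Adjust to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2.
2. Add 0.03 volumes of TE-equilibrated Triton X-114, vortex and ice for 15 minutes.
3. Warm to 37°C for ten minutes, spin at 400 × g for two minutes at room temperature, and keep the upper phase.
4. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol and redissolve.

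Before using mice, put both halves and some unrepurified DNase I digest on TLR9 knockout macrophages. TNF that survives digestion suggests a contaminant, which a TLR2 reporter can narrow down.

Then randomize the twenty to kit-only backbone (seven), extracted backbone (seven) and buffer (six), matching DNA dose and supercoiling. A fourth arm would spread them too thin. Compare growth curves, since survival can miss this.

If extraction removes the delay, extract every plasmid, including the therapeutic one. If it persists, suspect the DNA and try lower or less frequent dosing. Only then would I buy STING-deficient mice. Either way, keep extracted backbone as your comparator.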